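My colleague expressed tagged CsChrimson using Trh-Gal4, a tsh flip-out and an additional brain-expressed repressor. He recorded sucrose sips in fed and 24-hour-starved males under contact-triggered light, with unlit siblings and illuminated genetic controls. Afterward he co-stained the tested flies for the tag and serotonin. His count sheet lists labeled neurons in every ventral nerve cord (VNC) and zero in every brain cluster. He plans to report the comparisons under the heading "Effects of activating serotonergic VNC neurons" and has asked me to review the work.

The heading is justified, and he should proceed.

Such a heading misleads when the effector is also present in the brain. The ordinary Trh/tsh flip-out can retain a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) neurons, and the SEL cells appear by position to be sugar-responsive. An effect in that genotype belongs to the combined population until the groups are separated. His flies, however, carry an extra repressor, and his counts show no effector in any brain cluster of the animals he tested. There are no residual brain cells to share the credit.

The remaining work is routine.

1. Put the cell counts and representative images beside the behavioral data, so readers can see what was activated.

2. State the light duration and how the intensity was titrated. Triggering on food contact was a good choice, because VNC serotonin slows locomotion and continuous light could change how flies reach the food.

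3. Calculate one sip-duration summary and one inter-sip-interval summary per fly. These measures can change independently, and sips from one animal are not independent replicates.

4. Compare the lit experimental flies with each control. Unlit siblings account for genotype, while illuminated genetic controls account for the light itself.

5. Use Cohen's d, the difference in means over the pooled standard deviation, where values are roughly normal. Elsewhere use Cliff's delta, P(test > control) − P(test < control). Give confidence intervals for either.

6. Present fed and starved flies separately, because pooling could hide an effect that depends on hunger.

7. Attribute any difference that holds against both controls to activation of the labeled VNC neurons, in males eating sucrose.

These recordings will not settle whether the neurons act on feeding directly or through movement, so the discussion should leave that open. He needs no additional driver to support the location in his heading.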